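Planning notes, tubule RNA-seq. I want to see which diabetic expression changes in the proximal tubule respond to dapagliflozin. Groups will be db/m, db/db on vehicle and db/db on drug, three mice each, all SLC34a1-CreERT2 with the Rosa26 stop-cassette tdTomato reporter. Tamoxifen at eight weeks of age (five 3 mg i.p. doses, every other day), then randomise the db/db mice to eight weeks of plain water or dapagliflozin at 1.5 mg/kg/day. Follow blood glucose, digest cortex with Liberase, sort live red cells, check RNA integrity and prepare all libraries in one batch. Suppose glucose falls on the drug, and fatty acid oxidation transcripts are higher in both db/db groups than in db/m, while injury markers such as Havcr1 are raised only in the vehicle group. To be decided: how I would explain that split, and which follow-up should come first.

Let's start with whether we are sorting comparable cells. Labelling happens before randomisation, and once the stop cassette is removed, tdTomato is driven from Rosa26 even if an injured cell turns down Slc34a1. Neither the drug nor the following weeks of diabetes can undo that. The fixed tamoxifen dose is lower per gram in obese mice, so db/db and db/m could differ in labelling efficiency, but both db/db groups start alike. Residual tamoxifen would have to label a substantially different population after treatment began to create the injury split, which is unlikely after five large doses.

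Next we ask whether digestion creates the signal. Warm Liberase induces immediate stress genes, and live sorting can lose damaged cells. But Havcr1 generally rises over many hours, and losing injured cells would tend to shrink the vehicle signal. To fake protection, we would need to lose them selectively from treated kidneys, which we have little reason to expect.

That leaves a coherent biological explanation. Dapagliflozin lowers blood glucose and reduces sodium and glucose uptake in the early proximal tubule, relieving stress. The mice nevertheless remain leptin-receptor deficient and obese, with abundant fatty acids reaching the kidney. The drug also favours fat use through urinary calorie loss, so oxidation transcripts could stay high for somewhat different reasons in the two groups.

We would read the split as drug-responsive injury alongside a persistent lipid-driven programme, probably involving PPARα. It does not show that oxidation flux is raised or that the programme is harmful. First, we should stain intact kidney saved from these mice for KIM-1 and neutral lipid alongside tdTomato, expecting less KIM-1 on the drug and testing whether lipid loading persists. Then an insulin-treated db/db group matched for glucose would help distinguish glucose lowering from a more direct tubular benefit, bearing in mind that insulin also alters lipid supply.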